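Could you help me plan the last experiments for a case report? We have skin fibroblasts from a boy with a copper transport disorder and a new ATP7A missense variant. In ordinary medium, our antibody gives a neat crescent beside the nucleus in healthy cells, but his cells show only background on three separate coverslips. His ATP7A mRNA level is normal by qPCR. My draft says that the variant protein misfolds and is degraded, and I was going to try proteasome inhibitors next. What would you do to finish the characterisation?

Run a Western blot before you try inhibitors or write "degraded". Endogenous ATP7A is visible mainly because it is packed into the trans-Golgi network (TGN). Spread the same amount across the cell and it can sink into background, as even wild-type protein nearly does after copper loading. With normal RNA, your better working hypothesis is that the protein is present but dispersed. That preference rests on few cell lines, so test it as follows.

1. Repeat the staining with a Golgi marker, once after chelating copper with bathocuproine disulphonate and once after copper loading. Include healthy and ATP7A-deleted fibroblasts. A Golgi signal that leaves with copper means regulated trafficking, and one that stays means trapping. If both conditions are blank, call the line unresolved.

2. Blot equal amounts of lysate from his cells and both controls. This is the deciding experiment, because the band does not depend on where the protein sat. A normal band, missing from the deleted cells, means that his protein fails to concentrate in the TGN.

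3. If the band is weak or absent, confirm the transcript level and sequence RT-PCR products spanning the affected exon. An apparent missense change can cause exon skipping while qPCR looks normal.

4. If protein is low and the RNA is normal in both amount and splicing, suspect instability. Grow cultures at 30 °C and 37 °C and compare them on one blot. More protein at 30 °C supports a folding defect.

5. For function, express the variant cDNA in yeast lacking Ccc2, confirm expression, and test growth under iron limitation. This bypasses splicing, so rescue does not prove that his cells make active protein.

Name a location such as the plasma membrane only after surface labelling or fractionation. None of these results establishes his prognosis or his response to copper treatment.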